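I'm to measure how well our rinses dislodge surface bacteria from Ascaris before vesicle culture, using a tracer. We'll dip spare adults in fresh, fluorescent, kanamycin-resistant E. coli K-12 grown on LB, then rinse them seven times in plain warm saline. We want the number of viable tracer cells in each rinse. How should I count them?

Plating comes to mind, but it recognises only what grows on the plate, and other forms read as zero. Similarly, primers miss a transcript when splicing has removed their binding site. In worm vesicle cultures, that gap hides mycoplasma, hence the ciprofloxacin and specific daily tests used there.

An undercount of that kind needs a target containing forms that the detector can't see. Mine is one strain, known to grow on LB, in rinses with no drug to suppress it. Other organisms aren't part of the total I want. I'll spread serial dilutions promptly on LB with kanamycin, incubate overnight at 37 °C and count fluorescent colonies.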